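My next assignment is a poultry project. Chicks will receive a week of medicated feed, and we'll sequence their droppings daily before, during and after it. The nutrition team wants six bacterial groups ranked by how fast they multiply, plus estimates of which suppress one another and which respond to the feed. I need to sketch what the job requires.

I should measure total load before ranking anything by growth. I'll scale loads to a mean of one, note their variance, and run ridge Lotka-Volterra fits on both log-ratios and proportions times scaled load. With the steady reference group's parameters subtracted in the absolute fit, I can correlate growth, interactions and feed effects separately. Then I'll refit, omitting birds and shifting penalties.

Proportions alone won't do, because widely varying load can wipe out agreement on growth while largely sparing the other two classes. That's known in antibiotic-treated mice, from a solitary dataset, and isn't established in chicks, so my comparison is the test.

Why would growth be affected? Most likely the swings break the log-ratio model's assumption of constant load, though sparse data could also leave growth poorly pinned down. The checks help either way.

I'll report only what stays stable and matches across fits. Should the variance come close to 1 or pass it, I'll follow the rule of thumb and withhold the log-ratio growth ranking.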